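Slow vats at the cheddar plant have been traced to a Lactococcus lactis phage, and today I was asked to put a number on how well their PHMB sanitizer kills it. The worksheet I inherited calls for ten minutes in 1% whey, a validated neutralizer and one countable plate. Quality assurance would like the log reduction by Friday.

One plate could fool me. PHMB may merely clump live phages, each clump giving one plaque, however good the neutralizer. Evidence is sparse, so I'll check by sampling at 0, 2, 10, 20 and 30 minutes in three runs, alongside water, and plating serial dilutions past the expected blank. If counts repeatedly break the tenfold pattern, or titers bounce back beyond control scatter, I'll report suspected aggregation and withhold the number. If they behave, I'll give log₁₀(control/treated) as plaque loss only, since tight clumps might never separate.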